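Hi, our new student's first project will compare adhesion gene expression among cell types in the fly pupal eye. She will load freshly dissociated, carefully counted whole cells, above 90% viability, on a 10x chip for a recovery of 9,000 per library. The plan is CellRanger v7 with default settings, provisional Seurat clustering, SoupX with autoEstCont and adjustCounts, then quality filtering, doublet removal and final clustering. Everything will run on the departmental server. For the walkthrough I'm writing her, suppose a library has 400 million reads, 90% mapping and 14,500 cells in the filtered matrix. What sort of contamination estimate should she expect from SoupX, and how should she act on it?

Fresh, highly viable whole cells commonly give SoupX estimates of a few percent, up to roughly 10%. Whether that expectation applies depends on the library having behaved as intended. Here, 90% mapping is reassuring, and 400 million reads over 14,500 barcodes gives an adequate 28,000 reads each. However, 14,500 is about 60% above the intended recovery of 9,000.

A counting error that large is unlikely with careful counting, although small pupal cells can be missed. Doublets cannot explain the excess, since they put more cells into fewer barcodes. A likelier explanation is that CellRanger, whose default calling admits barcodes with little RNA, has accepted thousands of droplets containing debris or ambient RNA. High viability does not exclude this, because cells destroyed during dissociation release RNA without being counted as dead.

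SoupX takes those cell calls as given. Its automatic estimate relies on marker genes appearing in clusters that should not express them, and it returns one contamination fraction for the library. If up to 5,500 barcodes, or 38%, are mostly background, they can distort both the clusters and the estimate. The result could still be a comfortable 5%, and subtracting that would leave the false cells almost intact. Later filtering might remove many, but survivors could resemble a cell type with a mixed adhesion profile.

The walkthrough should therefore treat this library as carrying a substantial risk of overcalled cells, with no SoupX estimate trusted yet. She should first inspect the barcode rank plot alongside the provisional clusters, looking for calls beyond the knee that have low counts and no markers of their own, since real small cells should retain a distinct identity. If the excess is background, she should correct the cell calls, then recluster and rerun autoEstCont before applying adjustCounts.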